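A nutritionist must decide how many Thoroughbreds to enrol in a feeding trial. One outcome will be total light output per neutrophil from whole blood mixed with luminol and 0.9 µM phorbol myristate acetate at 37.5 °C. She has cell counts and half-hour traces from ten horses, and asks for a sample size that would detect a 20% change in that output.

Collect new traces lasting at least 90 minutes before calculating enrolment. Light per neutrophil, L(t), tracks ongoing oxidant production, so output by time T is A(T) = ∫₀ᵀ L(t) dt. This approaches the total only once L has fallen. Several mammals peak at 10–15 minutes, but horses under these conditions peak around 50–60, so A(30) omits most of the response. Sample size scales with (SD/mean)² of A, so truncated areas would power the trial for the wrong quantity. Because this timing is provisional, confirm that each trace descends, extending the run if necessary.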